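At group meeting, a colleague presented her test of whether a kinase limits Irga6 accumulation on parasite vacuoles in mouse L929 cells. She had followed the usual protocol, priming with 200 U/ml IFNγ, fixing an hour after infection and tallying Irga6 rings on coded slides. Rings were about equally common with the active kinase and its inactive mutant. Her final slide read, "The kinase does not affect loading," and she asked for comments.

That conclusion goes beyond the tally. Such heavy priming can conceal an inhibitor, perhaps by providing surplus Irga6, and a badly depleted ring still counts as a ring.

She should titrate IFNγ until control loading is just reliably detectable, trying 0.1, 0.3, 1 and 3 U/ml, then repeat the comparison along that rise and at 200. She should choose vacuoles in phase contrast and compare their background-corrected Irga6 intensities at identical, unsaturated exposures. Until then, the slide should say that ring frequency was unchanged at 200 U/ml and loading remains unresolved.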